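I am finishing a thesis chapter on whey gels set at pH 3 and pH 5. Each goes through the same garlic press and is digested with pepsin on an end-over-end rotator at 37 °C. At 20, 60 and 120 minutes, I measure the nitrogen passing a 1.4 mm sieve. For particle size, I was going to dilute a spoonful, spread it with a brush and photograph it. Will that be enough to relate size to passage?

Brushed samples could tell you that both gels are fine enough to pass, leading you to blame any retention on slow proteolysis. Yet pH 3 whey mince is sticky and can remain in clumps during gentle rotation, while equally fine pH 5 mince goes through. Your brush would destroy the very objects the sieve stops.

Add a tube for photography at each time. Ease its contents into a broad dish and take the picture immediately, with nothing added. Count pieces that move together on tilting as one object, and disable watershed splitting. Convert areas to diameters with d = 2√(area/π), then find the fraction of total area in objects wider than 1.4 mm. Only afterwards should you dilute, brush and take a second picture.

Photograph the sieve residue before rinsing, too. If it disperses into fragments below 1.4 mm, clumping is the likely cause. Measure free amino groups, since a late gain in passage may just be clumps separating.

The clumping explanation rests mainly on observed stickiness, so check it in a trial run.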